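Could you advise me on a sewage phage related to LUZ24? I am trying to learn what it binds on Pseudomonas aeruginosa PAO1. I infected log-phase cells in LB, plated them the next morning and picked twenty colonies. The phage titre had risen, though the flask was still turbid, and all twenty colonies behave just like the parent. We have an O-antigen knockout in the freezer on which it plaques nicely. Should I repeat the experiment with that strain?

Keep the wild type for now and change what you grow it in. Your colonies are probably sensitive cells that escaped infection. Phages of this group can use the polysaccharide Psl, which is about tenfold scarcer on exponential cells in LB than in minimal medium. The knockout may be easier to kill, but its background can change which mutants emerge, including resistant ones that still bind phage.

1. Compare LB with MOPS minimal medium containing 20 mM acetate, calcium and iron. Inoculate at 10⁵ CFU/mL, with no phage or one phage per cell, and follow optical density for 24 hours at 37°C. Test exponential cells, since overnight LB cells can be rich in Psl.
2. Divide the area under each infected curve by that of its control. Choose a medium with a low value and obvious clearing. If neither works, try sputum medium or oxygen limitation with nitrate.
3. Use the successful condition for every preculture, selection, streak and resistance test. This matters most, because parent and mutant may look alike back in LB.
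4. Dilute an OD600 0.5 culture into 90 wells, giving 10⁴–10⁵ cells and 10⁸ PFU in 200 µL per well. Seal and shake at 37°C, allowing 36–48 hours in minimal medium.
5. Count the clear wells, K, and calculate mutant frequency as −ln(K/90)/N, where N is cells per well. Aim for 20–80 clear wells. If none stays clear, retest survivors. Lower N if they are resistant, and revisit conditions if they are sensitive.
6. Purify isolates from separate cultures through three streaks, confirm resistance and sequence them beside PAO1.
7. Allow ten minutes of adsorption at 0.01 phage per cell. The parent should remove most phage and receptor mutants almost none. Complementation should rescue binding and plaque formation.

This approach has support from few phages, and other labs have had mixed outcomes, so treat the first comparison as your test of it.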